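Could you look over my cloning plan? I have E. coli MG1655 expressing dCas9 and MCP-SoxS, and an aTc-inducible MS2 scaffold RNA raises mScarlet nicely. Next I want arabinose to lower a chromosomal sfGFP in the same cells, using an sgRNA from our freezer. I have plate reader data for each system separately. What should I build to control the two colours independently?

The usual move is to add that sgRNA unchanged, but it could cost you much of your red signal. Plain sgRNAs appear to take up dCas9 more effectively than MS2 scaffold RNAs, so they can undermine activation without binding any DNA.

The key change is to move your sfGFP spacer onto the activator's scaffold, for example b2 with a single 3′ MS2 hairpin. Keep its target downstream of the promoter, where it should block transcription even with SoxS attached. Leave the mScarlet guide about 81 bases upstream of the transcription start.

Both guides will now recruit MCP-SoxS, so provide enough, watching for higher background. Use modest induction and tight promoters, because matched guides can still saturate dCas9.

Some groups get by with mixed scaffolds and others do not, so test your strain. Read both colours with no inducer, aTc, arabinose and both. Repeat with a repressing guide that has no binding site. If arabinose lowers red in that control, reduce the guide's expression while making sure the real guide still turns green down adequately.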